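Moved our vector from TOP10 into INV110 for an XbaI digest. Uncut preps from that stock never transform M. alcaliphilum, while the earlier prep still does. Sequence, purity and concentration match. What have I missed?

Most likely it's methylation. Unmethylated DNA helps in many bacteria, but it can abolish electroporation into M. alcaliphilum, so the plasmid should come from a dam+ dcm+ host. INV110 lacks Dam and Dcm, which is why it frees up a Dam-blocked XbaI site, but it also leaves every other Dam and Dcm site on the vector unmethylated. Sequence, purity and concentration checks won't normally show that. Methylation may protect sites that M. alcaliphilum would otherwise cut, so the TOP10 DNA survives and the INV110 DNA doesn't. That mechanism is unproven, but the fix doesn't depend on it.

Transform the INV110 plasmid back into TOP10, prep two or three colonies, and test them alongside the INV110 prep and your earlier working prep. Use equal amounts of DNA and one batch of cells, with a no-DNA control. If passage through TOP10 restores transformation, the propagation host was the problem. From then on, use INV110 only to make DNA for the digest, and recover the ligation in TOP10 or DH10B before going into the methanotroph.

The other possibility worth checking is the physical state of the DNA. Run both preps uncut on a gel, since nicked or multimeric plasmid can read the same on a spectrophotometer and transform less well, although complete failure would be surprising. You can confirm Dam status on the same gel, as DpnI should cut only the TOP10 prep and MboI only the INV110 prep.

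If the new TOP10 preps also fail, go back to your original stock and compare whole-plasmid sequences, unless you already have. Strains lacking Dam have a raised mutation rate, and reads across the insert would miss damage to the origin or marker. For the same reason, transform INV110 afresh when you need it and avoid keeping it as your master stock.

Dam alone doesn't seem to be enough, so treating the unmethylated prep with Dam methyltransferase and SAM is unlikely to rescue it. Likewise, avoid B strains such as BL21, which have Dam but naturally lack Dcm. Whether Dcm alone would do is unclear, so keep both.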